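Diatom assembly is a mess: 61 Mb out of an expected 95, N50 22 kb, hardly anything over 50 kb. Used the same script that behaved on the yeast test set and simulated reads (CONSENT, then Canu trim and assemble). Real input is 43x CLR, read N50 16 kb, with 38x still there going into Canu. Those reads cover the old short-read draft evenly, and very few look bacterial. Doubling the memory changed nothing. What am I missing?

My best bet is that you've replaced Canu's own correction with CONSENT. That can fragment an assembly and lose sequence, and small or simulated tests can hide it. Before tuning anything, let Canu correct the raw reads itself, then check that total length approaches 95 Mb, mostly in contigs over 50 kb.

Meanwhile, compare total bases and N50 for the raw, CONSENT and trimmed reads, and check Canu's report, since your 38x was measured before trimming. CONSENT may leave more error in real CLR than Canu's default 4.5% overlap tolerance allows, though that explanation is uncertain. Mapping corrected reads to your draft will help test it. Raising correctedErrorRate to 0.075 or higher may rescue them, but keep that as a fallback.

If the rerun is still poor and its trimmed reads look healthy, suspect heterozygosity or repeats, and look for the missing sequence in unassembled.fasta. Either way, start Flye with --pacbio-raw on the original reads as a cross-check and fallback.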